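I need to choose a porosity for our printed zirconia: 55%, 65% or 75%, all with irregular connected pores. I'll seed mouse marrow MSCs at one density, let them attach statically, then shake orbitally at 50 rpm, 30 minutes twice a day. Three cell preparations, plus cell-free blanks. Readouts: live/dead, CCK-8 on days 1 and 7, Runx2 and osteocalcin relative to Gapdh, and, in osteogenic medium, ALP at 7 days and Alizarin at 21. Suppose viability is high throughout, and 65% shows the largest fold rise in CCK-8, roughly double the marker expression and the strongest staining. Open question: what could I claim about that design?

If 65% later proved to be the wrong choice, I would look first at seeding. The same suspension can leave different numbers of cells in each scaffold, and neither cell-free blanks nor live/dead staining would reveal that.

For retention to explain your result, though, it would have to do two opposing things. Starting with fewer cells could give 65% more room to grow and a larger fold rise, but would tend to weaken staining and delay differentiation. Starting with more could strengthen staining and density-dependent differentiation, but would tend to reduce the fold rise. Your markers are also normalized to Gapdh, so cell number alone does not double them. Retention would probably need to differ substantially and happen to put the middle design at an ideal density. That is unlikely to be the main explanation, and your raw day 1 CCK-8 values already let you check it. Read the scaffolds in fresh wells so that cells which fell through are not counted.

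The other step I would examine is how the readouts pass through the pores. Different structures exchange CCK-8 reagent and retain Alizarin differently. However, fixed differences in access largely cancel in each scaffold's fold rise, your blanks cover dye held by the ceramic, and neither effect explains the RNA result. Agreement among these measurements makes such an artefact an unlikely cause of the ranking.

You could claim that all three designs are cytocompatible and that 65% best supports growth, measured as metabolic activity, and osteogenic differentiation of mouse MSCs under this shaking regimen. It is the sensible one to take forward. The claim applies to that architecture as a whole, since pore size, surface area and fluid movement change along with porosity. It does not establish an exact optimum or a shear mechanism, and strength and bone formation in vivo need their own tests.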